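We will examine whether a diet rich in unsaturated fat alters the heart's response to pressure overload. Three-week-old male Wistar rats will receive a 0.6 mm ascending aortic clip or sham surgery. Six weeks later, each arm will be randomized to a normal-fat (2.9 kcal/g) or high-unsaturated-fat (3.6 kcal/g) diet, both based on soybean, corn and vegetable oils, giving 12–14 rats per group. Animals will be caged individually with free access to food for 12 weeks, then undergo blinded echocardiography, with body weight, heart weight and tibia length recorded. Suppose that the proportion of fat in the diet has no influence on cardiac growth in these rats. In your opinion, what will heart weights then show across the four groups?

A clip fitted at three weeks becomes progressively more restrictive as the rat grows, so eighteen weeks of constriction should produce substantial hypertrophy. If fat proportion has no influence, a dietary difference in heart weight would need another route.

The obvious candidate is energy intake. The high-fat diet supplies about 24% more energy per gram, so equal food consumption could produce larger rats with larger hearts. However, rats adjust intake substantially to energy density, and eating about 19% less by weight would cancel the difference. That is plausible for a moderately enriched, oil-based diet offered without a choice of foods. Any remaining surplus would go largely into adipose tissue, which raises heart weight less than proportionally. As a rough estimate, 5–10% extra body weight would add only a few percent to the heart, against tens of percent or more from clipping. The body weights and tibia lengths would reveal such a size difference.

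Heart weights should therefore be clearly and similarly raised in both clipped groups, and lower and similar in both sham groups. No appreciable diet effect or diet-by-surgery interaction is expected, either in absolute heart weight or relative to tibia length.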